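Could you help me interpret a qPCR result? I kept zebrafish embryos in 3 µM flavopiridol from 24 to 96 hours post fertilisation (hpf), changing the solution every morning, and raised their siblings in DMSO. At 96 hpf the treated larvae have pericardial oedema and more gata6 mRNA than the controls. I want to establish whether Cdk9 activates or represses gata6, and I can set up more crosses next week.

Most people would first take the treated larvae as a low-Cdk9 condition and conclude that Cdk9 represses gata6. That could give you the wrong sign, because fresh drug does not guarantee continued inhibition. Phosphorylation of Cdk9's target, Ser2 of RNA polymerase II, can fall and then recover by 96 hpf. Meanwhile, Cdk9 protein rises and the related gene gata4 goes from reduced to elevated. The oedema is no reassurance, since heart defects can outlast inhibition.

Use next week's crosses as follows.

1. Collect treated and DMSO siblings at about 27, 30, 48, 72 and 96 hpf, taking RNA and protein each time. The first collections matter most.
2. Measure gata6, and blot for phospho-Ser2, Cdk9 and a loading control. Add total polymerase II if you have a working antibody, or you cannot distinguish less phosphorylation from less polymerase.
3. Divide normalised phospho-Ser2 in treated larvae by that in controls of the same age. A climb back towards one suggests adaptation. Compare Cdk9 alongside it, but count a rise only as a supporting clue.
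4. Read the direction of regulation from the earliest RNA collected while that ratio is clearly below one. An early fall in gata6 would suggest that Cdk9 supports its expression. Treat a later reversal as possible rebound even if the ratio stays low, as can happen within a day in human cancer cells given other CDK inhibitors.
5. Check the direction genetically, since flavopiridol also inhibits other kinases. Measure the Cdk9 protein remaining, because a large loss of mRNA can leave most of it intact.

The evidence for recovery is limited to whole larvae at one dose and does not show that recovery causes the expression rise, so rely on your own time course. For now, report that gata6 is elevated after prolonged exposure, that kinase activity may have recovered, and that the increase may be compensatory.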